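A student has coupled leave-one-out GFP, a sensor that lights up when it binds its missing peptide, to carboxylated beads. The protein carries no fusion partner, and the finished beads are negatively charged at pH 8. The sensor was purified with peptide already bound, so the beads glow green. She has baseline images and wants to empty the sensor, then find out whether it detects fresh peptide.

The usual approach is acid stripping and refolding at ordinary salt, which can leave the sensor blocked on some supports.

**1. When does that happen?**
On positive scaffolds such as Ultrabithorax, negative residues around the emptied pocket appear to stick to the support. Those need 1.0–1.25 M NaCl during stripping and refolding.

**2. Does it apply here?**
No. Her beads are negative, so they repel those residues.

**3. What should she do?**
She should strip in acid, refold in her usual buffer, and compare beads with and without fresh peptide.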